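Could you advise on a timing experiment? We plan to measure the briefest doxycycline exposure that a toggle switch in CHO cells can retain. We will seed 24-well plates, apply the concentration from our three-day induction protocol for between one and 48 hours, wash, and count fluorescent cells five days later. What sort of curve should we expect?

Your short treatments get their strength from a protocol in which cells have days to respond. Whenever a stimulus is sized for an easy case, harder cases can fall beneath threshold and read as flat zeros. People testing touch in rats meet this: filaments adequate for a paw may get nothing from the chin of a feeding animal, which does respond to greater force.

I would expect background at the early times, followed by a rise. It will be tempting to call that lag the circuit's built-in delay, but your dose may be the too-gentle filament, making the cells seem slower than they can be.

A toggle's minimum exposure can shift greatly with concentration. One bacterial switch goes from hours to around 30 minutes with five times the inducer, probably because its repressor is disabled earlier. Those numbers won't necessarily transfer, and your dose might already be saturating. To find out, repeat a coarser time course at 1, 2.5, 5 and 10 times the dose, checking cell health. Wash twice and include a construct without the feedback repressor, which should go dark unless leftover drug or reporter is imitating memory. If the rise moves earlier, continue until more drug stops helping or harms growth, and give the concentration beside any minimum.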